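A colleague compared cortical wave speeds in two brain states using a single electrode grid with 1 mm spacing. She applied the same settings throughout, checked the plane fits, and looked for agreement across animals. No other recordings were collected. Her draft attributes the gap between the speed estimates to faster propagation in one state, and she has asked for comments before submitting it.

The conclusion goes beyond these data. When a wavefront bends between electrodes, differently directed arrival-time gradients partly cancel, making it appear flatter and faster. A state with more intricate waves can thus overtake one that is locally faster. Her checks would miss this, because smoothing improves plane fits and can recur in every animal.

She should report "apparent speed at 1 mm spacing" and name unresolved wave complexity as an alternative explanation. Coarsening her grid further might expose sensitivity, although a stable result would not exclude finer structure.

To support the stronger claim, she needs high-resolution recordings of both states. She should downsample those signals stepwise to 1 mm, detect transitions and group them into waves anew at each step, and calculate speed as 1/‖∇T‖ from arrival times T. She should then plot speed, planarity, wave count and interwave interval against spacing, and repeat with a second detector. A ranking that survives toward fine spacing is credible, while crossing curves mean it depends on scale. No universally safe spacing is known.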